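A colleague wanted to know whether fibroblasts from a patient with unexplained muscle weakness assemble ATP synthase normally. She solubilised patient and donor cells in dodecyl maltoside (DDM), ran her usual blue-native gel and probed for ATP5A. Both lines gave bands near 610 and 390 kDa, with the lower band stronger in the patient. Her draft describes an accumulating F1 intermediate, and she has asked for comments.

Most people would first repeat the gel with less DDM or with digitonin, and trust the lower band if it persisted. However, all those controls still contain Coomassie G-250, which can itself separate F1 from Fo. The released piece looks like a real intermediate. Reports of this are qualitative, and the breakage is partial and sample-dependent, so subtracting the donor's F1 will not correct it.

Her primary measurement should be high-resolution clear-native PAGE. She should prepare extracts at matched DDM-to-protein ratios, add glycerol and Ponceau S, and load 5–10 µg on a 3–12% gel at 4°C. No solution should contain Coomassie. A suitable cathode buffer is 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, near pH 7.0.

Dividing holoenzyme signal by all ATP5A signal in the lane then gives a semi-quantitative assembled fraction. The donor should show little or no free F1. If the patient's F1 remains, her interpretation gains support. If the same extract shows it only with dye, it probably arose during analysis.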